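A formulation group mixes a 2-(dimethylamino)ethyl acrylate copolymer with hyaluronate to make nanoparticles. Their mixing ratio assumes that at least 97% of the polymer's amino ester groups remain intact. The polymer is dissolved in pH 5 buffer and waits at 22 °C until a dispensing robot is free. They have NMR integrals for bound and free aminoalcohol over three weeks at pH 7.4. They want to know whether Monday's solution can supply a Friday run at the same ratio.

Each cleavage frees one dimethylaminoethanol, so the released fraction x is the free amount divided by free plus bound. Cleavage acts on the remaining esters, giving dx/dt = k(1 − x). Hence y = −ln(1 − x) grows by the integral of k.

If k were proportional to bulk hydroxide, pH 5 would lower it 250-fold and Friday would look safe. In practice, k falls only about sixfold initially and twentyfold later, possibly because nearby amines govern the local environment. It must therefore be measured at pH 5.

The rate also declines with time, probably as carboxylates accumulate. Approximate it by k1 until t1, about one day, and k2 thereafter. The increase in y is then k1·t, followed by k1·t1 + k2(t − t1).

Equate this to B = −ln(0.97) − y0, where y0 is the starting value. Solving gives t = B/k1 if B ≤ k1·t1, and t1 + (B − k1·t1)/k2 otherwise.

With y0 = 0 and k1 near 0.016 per day, the conservative limit B/k1 is barely two days. Approving Friday requires both slopes, from frequent first-day spectra and a week of daily ones, using upper confidence bounds and a confirmatory batch.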